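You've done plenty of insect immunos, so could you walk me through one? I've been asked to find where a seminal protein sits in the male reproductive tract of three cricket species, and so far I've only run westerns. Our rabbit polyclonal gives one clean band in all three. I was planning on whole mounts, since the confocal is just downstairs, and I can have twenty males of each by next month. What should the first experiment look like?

I'd start with a whole-mount pilot on three or four males of one species, to see whether the antibody works in fixed tissue, which a clean western doesn't guarantee. Use mature males kept from females for several days so their glands are full.

Dissect in cold PBS, tease apart the accessory gland tubules, and fix the tract in 4% paraformaldehyde for an hour at room temperature. Cut some tubules open. Wash in PBS with 0.3% Triton X-100, then block for an hour in the same buffer with 5% goat serum.

Divide comparable pieces among primary at 1:200, primary at 1:1000, no primary, and pre-immune serum or matched rabbit IgG. Include gut as a negative tissue. Incubate for two nights at 4 °C, wash four times for 30 minutes, then add far-red goat anti-rabbit at 1:500 overnight with DAPI and phalloidin. Wash again, mount with spacers, and image everything at identical settings, since secretions can autofluoresce and bind antibodies.

Look for signal in particular tubules or regions that the controls lack. If only cut ends stain, penetration is the problem, so switch to 12 µm cryosections. If nothing stains, try shorter fixation or citrate retrieval on sections.

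Include opened tubules for the other two species too, since their gland walls may keep antibody out even if the pilot works. Treat a dark, intact lumen as unresolved until you've imaged near a cut, checking in transmitted light that secretion remains.

Save two males per species for a western of separated testes, accessory glands and ducts, which independently tells you where to look.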